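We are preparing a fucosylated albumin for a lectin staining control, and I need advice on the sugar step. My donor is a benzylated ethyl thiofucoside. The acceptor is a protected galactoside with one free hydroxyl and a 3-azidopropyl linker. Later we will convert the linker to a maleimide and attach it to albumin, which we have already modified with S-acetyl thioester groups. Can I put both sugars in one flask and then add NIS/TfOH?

Yes, you can combine them from the start. The order of addition becomes a concern when a thioester sits on the acceptor, where the thiophilic promoter can probably attack it and spoil the coupling. Your thioesters are on the albumin, which never enters this flask. The acceptor's azide tolerates NIS/TfOH, so it gives you no reason to activate the donor in advance.

Use 1.3 equivalents of thiofucoside relative to acceptor, and dry the pair over activated 4 Å sieves in dichloromethane/ether for half an hour. Benzylated fucosyl donors are reactive, so cool to about −40 °C before adding NIS (1.4 equivalents) and TfOH (0.1 equivalent). As soon as TLC shows completion, quench with an amine base, because fucosides are sensitive to acid. Remove the sieves, wash out the iodine with thiosulfate, and run a column.

Confirm the disaccharide by mass spectrometry. An alpha fucoside should show an anomeric coupling of around 3–4 Hz. Leave the albumin's thiols protected until just before conjugation.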